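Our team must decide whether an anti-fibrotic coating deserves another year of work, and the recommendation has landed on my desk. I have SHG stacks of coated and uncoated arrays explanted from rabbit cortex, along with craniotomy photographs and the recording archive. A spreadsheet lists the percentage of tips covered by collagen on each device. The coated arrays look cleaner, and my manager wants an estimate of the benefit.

Ordinarily I would compare the coverage percentages, but that treats all collagen as scar. Native pia is also bright in SHG and can peel off onto the tips at explant, potentially covering most of a device. The apparent benefit might reflect only which arrays took membrane with them.

For each array, I will trace vessels from the tip side, flip the tracing and register it to the pre-insertion photograph, using the placement photograph to position the grid. If the vessels follow the same routes, that tissue includes original pia. This test has had little validation, so I want to see wrong positions and angles fit worse.

Then I will open the matched channels' recordings. Large spikes through the final sessions support displacement at removal, whereas quiet channels might never have penetrated.

I will relabel coverage as pial, probably fibrotic or unresolved, looking separately for cellular growth from the base without clear vessels, because scar may coexist. Tissue I cannot test stays unresolved. I will estimate the benefit with pia excluded, both with and without unresolved electrodes. If the answers disagree, these images cannot justify the decision.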